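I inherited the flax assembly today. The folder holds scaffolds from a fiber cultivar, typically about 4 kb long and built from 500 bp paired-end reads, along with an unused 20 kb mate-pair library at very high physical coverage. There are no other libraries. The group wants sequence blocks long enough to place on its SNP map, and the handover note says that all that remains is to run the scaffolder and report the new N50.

A quick run would give me an impressive N50 padded with false gaps. Each mate pair reaches about five scaffolds along, so adjacent scaffolds could land in different chains, each leaving empty space for sequence held by the others. I cannot count on depth to sort this out when insert lengths vary by about as much as a scaffold.

So I need neighbor-to-neighbor links first. I will look for an independently assembled, collinear flax cultivar. Even a rough draft should span many of my breaks. I will align to it, choose an identity cutoff from single-copy regions, and chain hits into unique anchors. Scaffolds that follow each other on one of its pieces get joined if two pieces of evidence agree. I will borrow their arrangement and approximate spacing while keeping only our bases. Without a suitable relative, I must request an intermediate-size library.

The 20 kb pairs go in afterward. Since I am extrapolating from BAC-scale practice, I will check total span against genome size and collinearity against our SNP map.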